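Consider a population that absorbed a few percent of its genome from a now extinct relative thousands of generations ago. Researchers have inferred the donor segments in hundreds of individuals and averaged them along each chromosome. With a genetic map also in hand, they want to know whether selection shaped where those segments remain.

Physical tract length is about 1/(generations × recombination rate), and detection improves with length. Inferred ancestry therefore gains a downward trend with recombination that averaging preserves. Its strength depends on caller and threshold, so correlations can turn negative, and maps may match only above several megabases.

Hence resolution must be measured. Grid maps from multiple callers and thresholds, apply the maximal overlap Haar wavelet transform, and correlate their coefficients at each scale. Test against recombination where they match, and treat negative fine-scale values as probable, though unproven, artifacts.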